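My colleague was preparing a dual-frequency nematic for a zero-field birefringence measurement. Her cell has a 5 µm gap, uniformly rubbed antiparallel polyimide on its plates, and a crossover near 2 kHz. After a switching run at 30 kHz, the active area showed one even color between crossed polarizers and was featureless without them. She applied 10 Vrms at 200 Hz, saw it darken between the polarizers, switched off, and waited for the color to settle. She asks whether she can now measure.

She can go ahead. Low-frequency drive is an unreliable reset when a patterned cell holds a metastable disclination network, because the network can partly return once the field is removed. That case calls for first sweeping down through the crossover to disrupt the lines. Her plates are uniformly rubbed, and the cell contained no network to erase. The director simply tilts up in the field and relaxes to the alignment set by the rubbing. She should measure the settled retardation as an optical path difference, divide by the gap, and record the temperature and wavelength.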